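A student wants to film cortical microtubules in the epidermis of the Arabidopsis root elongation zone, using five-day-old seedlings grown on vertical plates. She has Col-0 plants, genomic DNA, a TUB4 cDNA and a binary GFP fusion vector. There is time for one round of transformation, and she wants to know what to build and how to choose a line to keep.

**1. What should she build?**

She should build GFP-TUB4 with threonine 166 changed to alanine (T166A), driven by the TUB4 promoter. She takes about 1.5 kb upstream of the start codon and fuses GFP to the N-terminus of the full-length coding sequence. Her cDNA needs no introns or special linker. When introducing the substitution, she counts from tubulin's own initiator methionine.

**2. Why not use the cDNA unchanged?**

Wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots, whereas T166A incorporates well there. Screening extra wild-type lines is unlikely to help, and stronger expression from 35S reduces seedling growth and survival. Other phosphosite changes will not do either: T166D behaves like wild type, while S314D and T366D push the fusion into the cytoplasm. The microtubule-destabilizing kinase NEK6 phosphorylates Thr166 in vitro, so alanine probably works by preventing phosphorylation, although this is unproven in plants.

**3. How should she choose and validate a line?**

She should examine about ten independent lines in the elongation zone itself, looking for distinct filaments over a low background, ideally beside a wild-type fusion. To score labelling, she draws a line across a cell and divides the number of filaments crossing it by its length. Intensity peaks should coincide with an independent microtubule label. If filaments are scarce, antibody staining distinguishes poor incorporation from missing microtubules.

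She then compares root elongation, skewing and cell-file twisting with untransformed Col-0, because some markers cause helical growth and reports of normal growth with this one are only qualitative. Normal dynamics have not been established, so catastrophe or shrinkage rates need checking against an independent marker. She should not rely on this reporter alone for questions about NEK6 or tubulin phosphorylation, since it lacks a candidate regulatory site.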